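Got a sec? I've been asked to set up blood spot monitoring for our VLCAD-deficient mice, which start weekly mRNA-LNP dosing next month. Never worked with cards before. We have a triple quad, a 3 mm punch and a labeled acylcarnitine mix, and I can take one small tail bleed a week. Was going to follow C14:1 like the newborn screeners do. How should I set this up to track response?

Your equipment is fine, but I'd follow C16, C18 and C18:1 as the main markers. VLCAD-deficient mice accumulate longer species than patients do, because mouse LCAD handles much of the C14 substrate. Keep C14:1 in the panel with C0 and C2, since carnitine depletion can mimic improvement. Before dosing, compare about six mutants with six wild types on two occasions, and choose the marker or sum that separates them best.

Collect 15 to 20 µL by capillary and apply it once to Whatman 903 paper, without layering or milking the tail. Dry flat for at least three hours, then bag with desiccant and freeze, ideally at -80 °C. Take a central 3 mm punch, which holds roughly 3 µL, and punch blank paper between samples.

Extract in 100 µL methanol containing your labeled standards, shaking for 30 minutes. Transfer, dry and reconstitute in a solvent with enough organic to keep the long chains dissolved. Use a short C18 gradient with water and acetonitrile, both containing 0.1% formic acid, and positive MRM. Underivatized precursors are m/z 400.3 for C16, 428.4 for C18, 426.4 for C18:1 and 370.3 for C14:1, all giving m/z 85. Use the nearest labeled standard where there's no match, and include blank paper and low and high QC spots on every plate. Flow injection also works if throughput matters more than specificity.

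Bleed at the same time of day with the same feeding conditions. For your weekly sample, I'd start 24 to 48 hours after dosing, when an effect is likely to show, then switch to predose in selected weeks to test durability. Include mutants given control LNP and wild types, and run each animal's series together.

If fed baselines overlap, pilot a short, approved fast of about four hours, keeping the mice warm and watched because they can become hypoglycemic. Finally, collect liver and heart for VLCAD protein or activity, since most LNPs favor liver and uncorrected muscle may keep blood markers elevated.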